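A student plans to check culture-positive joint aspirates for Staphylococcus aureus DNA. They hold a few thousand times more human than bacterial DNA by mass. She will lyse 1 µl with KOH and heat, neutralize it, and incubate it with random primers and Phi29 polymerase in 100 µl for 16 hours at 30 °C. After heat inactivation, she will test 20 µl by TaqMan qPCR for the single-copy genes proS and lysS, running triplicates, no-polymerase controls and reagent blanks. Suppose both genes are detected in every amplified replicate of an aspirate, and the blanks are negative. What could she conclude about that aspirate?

The obvious reading is that the aspirate contains S. aureus DNA. Two separate genes appear in every replicate, and the negative blanks argue against contaminated reagents or carried-over product.

The large excess of human DNA might seem to undermine this, since random primers copy everything and human template will consume most of the nucleotides. However, Phi29 copies the mixture roughly in proportion, so the bacterial share stays at about one part in a few thousand while the total grows. As a rough estimate, a 100 µl reaction yields 20 to 40 µg of DNA, of which around 10 ng would be bacterial. At about 3 fg per genome, that is a few million genome equivalents, or several hundred thousand in each qPCR. Even a hundredfold bias against these loci would leave thousands of copies. Competition also pushes towards a missed detection, so it could not explain two positive, probe-specific signals.

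The straightforward reading therefore holds. With primers and probes specific for the species, she can conclude that S. aureus DNA is present in that aspirate and is reproducibly detectable after amplification despite the human background. Comparing Cq values with the no-polymerase controls will show how much the Phi29 step helped. The result establishes presence rather than the original bacterial load, and the evidence for living organisms comes from the culture.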